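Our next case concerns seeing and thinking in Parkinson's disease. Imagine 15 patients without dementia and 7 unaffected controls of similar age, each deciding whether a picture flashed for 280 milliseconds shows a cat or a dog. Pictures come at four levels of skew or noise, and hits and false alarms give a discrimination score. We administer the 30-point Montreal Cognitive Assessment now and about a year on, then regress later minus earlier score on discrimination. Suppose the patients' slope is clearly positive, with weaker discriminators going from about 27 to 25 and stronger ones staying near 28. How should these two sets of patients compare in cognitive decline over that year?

We notice that the two sets of patients start about a point apart, and that the starting score is part of the change we calculate. Could that alone produce the slope? The usual route is regression to the mean: people who score low by chance tend to rise on retesting, and those who score high tend to fall. To mimic our result, the weaker discriminators would need to have started unusually high. Here they start lower, at 27 against 28, and then fall further away, so that a gap of one point widens to three. Regression toward a common mean would tend to narrow it. We have also sorted patients by a separate visual task, so we have not selected them for a lucky first cognitive score.

We can therefore read the slope as it stands. The weaker discriminators decline more, losing about two points over the year while the stronger ones lose essentially none. In these patients, poorer discrimination of the distorted pictures predicts greater cognitive decline.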